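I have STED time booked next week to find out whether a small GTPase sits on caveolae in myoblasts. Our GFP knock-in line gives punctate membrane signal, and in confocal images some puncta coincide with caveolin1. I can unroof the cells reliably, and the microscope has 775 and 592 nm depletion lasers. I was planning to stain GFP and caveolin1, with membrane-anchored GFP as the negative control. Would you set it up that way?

Add clathrin as a third label on those same coverslips, and evaluate caveolae individually. A GTPase at the edge of a clathrin coat can blur into an adjacent caveola. Such neighbors are common enough that this can mimic a real partner present on about a fifth of caveolae, even against your anchored GFP or a randomized image.

Use the 775 nm laser for an Atto647N GFP nanobody and for rabbit anti-caveolin1 with Alexa594. Use the 592 nm laser for mouse anti-clathrin heavy chain with Alexa488. Bring cells expressing tagged cavin1 as your positive standard and tagged dynamin2 as your clathrin-associated standard.

Count a caveola as occupied when GTPase signal rises above background within about 75 nm of its center, and examine clathrin out to its rims. Tabulate occupancy for caveolae within and beyond 100–150 nm of a coat edge. Repeat with other cutoffs, because this division has not been validated.

A convincing result is signal that follows caveolae even away from clathrin and beats both chance and dynamin2. A negative result would still allow fleeting binding or loss during unroofing.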